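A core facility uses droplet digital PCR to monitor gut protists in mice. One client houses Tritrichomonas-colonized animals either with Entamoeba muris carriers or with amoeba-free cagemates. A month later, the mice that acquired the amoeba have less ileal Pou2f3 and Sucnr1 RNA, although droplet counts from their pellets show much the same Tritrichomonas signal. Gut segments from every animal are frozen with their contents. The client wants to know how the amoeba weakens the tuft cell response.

**1. Do the precise droplet counts establish that both groups carry equal loads?**

No. Digital PCR improves the counting, but a pellet still reports what was shed and may miss protists held in mucus. Fecal copies can hold steady while the cecal population shrinks, and the cecal population is the one that tracks ileal tuft transcripts.

**2. Which frozen material should be assayed next?**

Bead-beat about 150 mg of cecal contents, heat at 95°C for five minutes, beat again, and count ribosomal DNA copies per gram. Ileal contents amplify erratically. Cecal succinate is no substitute either, since it can remain high as the response fades.

**3. What would justify investigating immune suppression or altered metabolism?**

Plot each animal's transcripts against its cecal copies, then fit expression against burden, housing group and sex. A gap between groups at comparable burdens points to an extra mechanism. If they share one line, report a weaker response associated with lower cecal burden. The supporting evidence is limited and correlational, so plot fecal copies too and see which predicts better.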